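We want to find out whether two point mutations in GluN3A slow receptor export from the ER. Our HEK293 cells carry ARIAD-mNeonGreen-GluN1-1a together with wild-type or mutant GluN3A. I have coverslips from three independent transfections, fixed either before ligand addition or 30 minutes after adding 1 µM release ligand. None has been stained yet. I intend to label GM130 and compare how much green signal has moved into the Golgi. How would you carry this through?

Your Golgi comparison suits this experiment. It becomes misleading when receptors travel to the surface without collecting in the GM130 compartment, as GluN1/GluN2A can, and then surface staining at 60 minutes is needed. You are working with GluN1/GluN3A, which does collect there by 30 minutes, so a slow mutant has a real wild-type rise to fall short of.

1. Permeabilize and block the coverslips. Stain for GM130 with a secondary antibody well separated from mNeonGreen, processing all genotypes together.
2. Acquire confocal images with constant settings and no saturated pixels. Choose cells by health and moderate expression, with the sample identities hidden.
3. Outline each cell and threshold its GM130 channel to make a Golgi mask. Do not use the receptor channel for this, since that would bias the mask toward bright cargo.
4. Subtract background, then divide mean mNeonGreen intensity inside the mask by the mean in the rest of the cell. This ratio largely removes differences in overall brightness.
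5. Aim for at least 50 cells per genotype and time point, spread over your three transfections.
6. Examine wild type first. Golgi results are mixed between labs, so confirm that your own ratio climbs from 0 to 30 minutes before interpreting either mutant.
7. Analyze log ratios with genotype and release as factors, accounting for transfection. The interaction tells you whether a mutation changes the response to ligand. Report each fold increase with its confidence interval.

A smaller increase than wild type supports reduced ER-to-Golgi transport. A similar increase means you have detected no defect at this stage. One release time cannot distinguish a delay from a lasting block, so add later time points for any mutant that lags.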